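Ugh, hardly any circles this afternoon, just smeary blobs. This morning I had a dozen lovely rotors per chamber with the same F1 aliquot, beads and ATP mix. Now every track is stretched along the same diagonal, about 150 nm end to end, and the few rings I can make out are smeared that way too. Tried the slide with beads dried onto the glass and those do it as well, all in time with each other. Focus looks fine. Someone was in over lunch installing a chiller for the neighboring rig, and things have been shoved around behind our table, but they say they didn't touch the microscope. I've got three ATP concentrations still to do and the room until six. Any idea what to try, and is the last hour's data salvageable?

It's almost certainly vibration, probably from the new chiller. Dried beads moving in unison mean the sample is shaking relative to the camera, so your enzyme and reagents aren't the problem.

Put the dried slide on live view and look behind the table first. A hose, box or taut cable may now be touching the tabletop and bypassing the isolation, or the table may be against the wall. If it's an air table, check that the supply isn't pinched or disconnected and that every corner floats freely. Then ask the neighbors to switch the chiller off for a minute. If the diagonal collapses to a spot and returns on restart, you have your source. If it doesn't, try other nearby fans and pumps one at a time, and check that the stage and camera are tight.

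Clearing the contact may be enough. Otherwise, move the chiller and its hoses away and stand it on rubber pads, or negotiate having it off until six. Resume once the dried beads look as still as stuck beads did this morning.

The last hour may well be salvageable, because the motion is shared. In each movie, average the displacements of a few stuck beads and subtract that from the rotor's track, frame by frame. Test this on a stuck bead left out of the average, which should shrink to a spot. If the rings come back with clear centers, mean speeds should be usable, though I'd leave out step and dwell analysis because subtraction can't undo blur within a frame. Plan to repeat movies with no stuck bead in view, and don't just keep the rings that survived, since that favors wide orbits.

Give the hunt half an hour. If it's still shaking, shorten the exposure, keep stuck beads in every field, and check that the correction works on one movie before doing the remaining concentrations.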